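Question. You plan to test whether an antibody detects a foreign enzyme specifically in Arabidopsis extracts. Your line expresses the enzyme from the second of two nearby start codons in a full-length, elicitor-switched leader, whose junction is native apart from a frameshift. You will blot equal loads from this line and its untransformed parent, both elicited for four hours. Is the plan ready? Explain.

Model answer. Elicitation might induce cross-reacting plant proteins, but both samples are elicited, so these would show in both lanes.

A subtler issue is whether the negative sample is really empty, because suppressed systems commonly retain some output. A frameshift-only cassette can make protein at rest, probably through scanning past the first start. An unelicited transgenic control could thus give a real band that was blamed on the antibody. In the one characterized leader, suppressing that leak takes a strong Kozak context at the first start together with roughly 15 spacer nucleotides.

Leak, however, needs a coding sequence, and the untransformed parent has none for this enzyme. It is a true zero. Run the blot as planned, without altering the cassette.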